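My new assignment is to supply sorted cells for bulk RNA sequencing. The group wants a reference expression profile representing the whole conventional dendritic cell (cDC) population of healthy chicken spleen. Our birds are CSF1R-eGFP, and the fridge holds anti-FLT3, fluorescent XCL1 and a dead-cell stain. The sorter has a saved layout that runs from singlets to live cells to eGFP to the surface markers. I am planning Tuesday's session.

What has to end up in the tube? It must represent all cDCs, and the saved layout cannot deliver that. The transgene is dim or undetectable in something like 20% of splenic cDCs, although their surface CSF1R is undiminished. If I send them to waste, no reanalysis will restore their RNA. Tightening around bright green cells would be worse, since even green cDCs are dimmer than FLT3-negative macrophages.

I will delete the eGFP step. Every live single leukocyte will go onto a plot of FLT3 versus XCL1 binding, which reports XCR1, and I will collect the FLT3-high XCR1-positive cluster. A tube lacking only XCL1 will set one boundary. The bottom of the bright FLT3 cluster will set the other, keeping weakly stained macrophage-like cells out.

Before collecting, I will view eGFP inside the sort gate. I should see a negative or low minority. If I do not, I will hunt for a leftover parent gate or threshold. The size of that minority is only loosely known, so I will note it for every donor.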